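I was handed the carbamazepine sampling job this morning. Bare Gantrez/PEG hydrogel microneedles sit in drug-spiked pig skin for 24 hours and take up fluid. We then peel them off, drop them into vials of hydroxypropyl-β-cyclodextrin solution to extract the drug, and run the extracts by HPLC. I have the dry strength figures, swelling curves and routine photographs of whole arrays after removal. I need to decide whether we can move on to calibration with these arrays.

I will measure extraction recovery first, by loading arrays with known amounts of drug and dividing the amount recovered by the amount loaded. Does the cyclodextrin call for a different gel? It would worry me in a concentrated reservoir dissolving over inserted needles, because Gantrez/PEG can then leave tips in skin despite good dry strength. But our arrays are worn bare and meet cyclodextrin only in the vial, when they are already out. Choosing them on strength and fluid uptake was reasonable. I will keep them and calibrate as usual.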